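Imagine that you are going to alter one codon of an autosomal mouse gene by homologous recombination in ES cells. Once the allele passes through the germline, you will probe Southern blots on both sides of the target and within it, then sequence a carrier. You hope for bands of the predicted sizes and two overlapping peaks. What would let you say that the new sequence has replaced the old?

You would need to show that the old sequence is gone. A large tandem duplication can keep it beside the new one while giving exactly those bands and peaks, because blots see only local structure and carriers have normal sequence anyway.

So sequence a known homozygote from the final line, or a knock-in opposite a null that cannot amplify, using primers that accept both versions. With only heterozygotes, count the exon by quantitative PCR instead. Claim replacement when you find only mutant sequence, or exactly two copies in a heterozygote.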